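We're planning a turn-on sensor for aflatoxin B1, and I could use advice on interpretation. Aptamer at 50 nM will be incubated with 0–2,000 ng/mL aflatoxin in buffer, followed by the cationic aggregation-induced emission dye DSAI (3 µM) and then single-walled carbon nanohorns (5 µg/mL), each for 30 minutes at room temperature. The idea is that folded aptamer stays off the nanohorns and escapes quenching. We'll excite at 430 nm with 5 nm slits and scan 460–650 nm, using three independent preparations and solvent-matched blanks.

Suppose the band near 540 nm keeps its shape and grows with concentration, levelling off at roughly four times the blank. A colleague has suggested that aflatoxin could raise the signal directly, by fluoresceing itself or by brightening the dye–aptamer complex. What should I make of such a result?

If your interpretation proved wrong despite clean blanks, the cause would have to be something the toxin itself does, since solvent-matched blanks contain none. Your colleague has named the two natural candidates.

Aflatoxin B1 does fluoresce, but it absorbs near 360 nm and emits around 430–440 nm. It has negligible absorption at your 430 nm excitation, particularly with 5 nm slits. To supply three blanks' worth of signal it would have to dominate the spectrum, giving a tail falling from 460 nm and growing roughly linearly with concentration. An unchanged 540 nm band that levels off fits neither prediction.

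Brightening of the dye–aptamer complex is harder to exclude by shape, because it could also saturate. However, DSAI lights up mainly because electrostatic association with DNA restricts its motion, and that happens whether or not the aptamer is folded. Folding might change the brightness modestly, but would need to quadruple it to explain your result. Neutral aflatoxin, at no more than about 6.4 µM, is also an unlikely agent for aggregating a cationic dye. Escape from an efficient quencher readily gives a change of this size.

I would read the result as a real, saturable aflatoxin response reported by DSAI, most likely through the protection from nanohorn quenching that you designed. Use the rising part of the curve for calibration. If you want to show your colleague directly, compare aptamer plus dye with and without the top toxin concentration, omitting nanohorns. I would expect little difference.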